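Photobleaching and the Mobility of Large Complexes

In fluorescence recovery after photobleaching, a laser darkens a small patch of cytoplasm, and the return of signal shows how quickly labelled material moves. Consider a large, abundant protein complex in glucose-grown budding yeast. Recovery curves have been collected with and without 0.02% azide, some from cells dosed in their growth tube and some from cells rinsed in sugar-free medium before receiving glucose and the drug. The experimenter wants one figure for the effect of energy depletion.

Averaging these curves would merge two different treatments. Rinsing sounds like an extra stress, yet it weakens azide's effect, and dosing the growing culture can cause roughly twice the fractional loss of mobility. The likely reason is that unrinsed cells acidify more. This change occurs in the cell, so it matters whichever instrument reads it. Its size is known for only a few tracked particles, and you should check it for your complex.

Split one culture and run both preparations together, with untreated, starved and rinsed-then-refed samples at a common medium pH. Bleach identical patches after 30 minutes. Where recovery is diffusion-limited and geometry is comparable, mobility varies inversely with half-time, so calculate slowing as 1 − t½(untreated)/t½(treated), separately for each preparation.

Beside each value, report luciferase ATP, calibrated pHluorin pH and cell volume. Then titrate potassium sorbate to the measured cytosolic pH, and shrink other cells with 0.4–0.8 M NaCl. Similar slowing in a matched control means that the curves do not establish an ATP requirement. Keep one preparation for all later work.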